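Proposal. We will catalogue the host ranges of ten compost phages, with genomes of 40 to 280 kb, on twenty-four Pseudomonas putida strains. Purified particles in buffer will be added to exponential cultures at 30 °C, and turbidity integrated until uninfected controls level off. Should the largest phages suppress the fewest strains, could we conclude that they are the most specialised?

Review. The usual objection, that other antibacterial agents in crude lysates produce false hits, is met by your use of purified particles. My concern is that very different candidates all face a finishing time that suits quick ones. Observation that ends early converts a difference in rate into an apparent difference in ability. Stimulated horse blood, for reasons unknown, reaches its peak oxidative burst much later than is reported for pigs or deer, and looks weak if recorded on their schedule.

Your largest phages may be similarly shortchanged, and so be wrongly catalogued as specialists. Some jumbo phages lyse cultures only after controls enter stationary phase. The evidence is narrow and comes from P. aeruginosa, so it needs checking in your host.

Integrate every curve from infection to 24 hours, taking infected-to-control ratios under 0.8 as hits if control variation allows. Give speed its own entry, the first time the cumulative ratio goes under 0.8. Finally, compare these calls with your original scoring. Late lysers should gain hosts, with curves that follow the control and then fall away.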